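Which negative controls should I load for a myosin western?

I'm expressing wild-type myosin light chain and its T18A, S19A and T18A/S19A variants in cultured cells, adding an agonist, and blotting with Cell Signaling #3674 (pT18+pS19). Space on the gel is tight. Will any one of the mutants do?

Your S19A variant still has T18, and on blots #3674 can recognize it with only that residue phosphorylated. Use T18A/S19A as your negative. Anticipate signal from wild type and S19A, and none from the other two.

The antibody can seem to require both phosphates in untransfected lysates and stained cells, so test every variant in your actual assay. Run all four once on a Phos-tag gel, checking that any S19A signal migrates as the one-phosphate form. This behavior is documented in pig endothelial cells, and your agonist may produce less T18 phosphorylation.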